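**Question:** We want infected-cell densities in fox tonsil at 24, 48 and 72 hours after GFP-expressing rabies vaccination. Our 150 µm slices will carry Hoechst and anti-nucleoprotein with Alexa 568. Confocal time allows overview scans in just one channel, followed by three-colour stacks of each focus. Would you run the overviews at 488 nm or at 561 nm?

**Best answer:** Your overview decides what ever gets measured. If a first-pass search uses a sign that older targets can lose, it favours young targets, and no care in the second pass restores the ones overlooked.

At 488 nm you would be searching by GFP. That agrees with nucleoprotein at 24 hours, but by 48 and 72 hours some nucleoprotein-rich cells aren't green, probably because the reporter is lost while inclusions persist. You would risk passing over late foci and reporting clearance that hasn't happened.

Scan at 561 nm, and let nucleoprotein define infection in the stacks as well. Count each nucleated cell whose cytoplasmic staining exceeds your unvaccinated and secondary-only controls, noting GFP only afterward. For density, add double-positive and nucleoprotein-only cells and divide by all the volume surveyed, including stretches with no foci.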